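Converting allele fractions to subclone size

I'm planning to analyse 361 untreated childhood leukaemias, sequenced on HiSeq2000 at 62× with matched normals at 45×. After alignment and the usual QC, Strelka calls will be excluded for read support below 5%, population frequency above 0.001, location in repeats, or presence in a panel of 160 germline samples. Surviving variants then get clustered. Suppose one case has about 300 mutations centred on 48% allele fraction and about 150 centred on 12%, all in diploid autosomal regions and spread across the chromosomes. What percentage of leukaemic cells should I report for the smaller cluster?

A heterozygous mutation in a diploid cell occupies one of two copies, so its allele fraction is half the fraction of cells carrying it. The 48% cluster therefore implies about 96% leukaemic cells in the sample, and the 12% cluster implies carriers making up 24% of all cells.

Between aspiration and extraction, a blast cools, runs short of nutrients and may be frozen and thawed. Its transcription changes within minutes, but its mutations remain, and it has little opportunity to divide. Shifting the proportions appreciably would require substantial loss of one clone's DNA relative to the other, which is unlikely with ordinary handling.

Once extracted, its DNA could be mixed with another person's, whose inherited variants would mimic a subclone. However, heterozygous variants at 12% require about 24% foreign DNA, which would pull the clonal cluster down to 38% or less. A smaller admixture of 12% could supply homozygous variants at that level, but these would be overwhelmingly common alleles removed by the population and panel filters, and the clonal peak would still fall to 44% or less. Neither fits the observed 48%.

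Finally, each molecule is sampled by chance during sequencing. At 62×, a 12% variant averages seven or eight reads, and roughly 5% of such variants fall below the cutoff. Together with caller losses, this raises the observed centre slightly, probably by no more than about one percentage point.

The smaller cluster should be reported as present in about 25% of leukaemic cells, calculated as 12/48, assuming one mutant copy per cell.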